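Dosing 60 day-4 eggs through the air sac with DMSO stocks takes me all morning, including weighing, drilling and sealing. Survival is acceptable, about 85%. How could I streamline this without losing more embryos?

Your survival is fine, so keep the injection as it is and move the preparation out of the morning.

- Weigh, number and randomise eggs when you set them, and prepare stocks and a dose sheet beforehand.
- If weights are within about 10% of the mean, use one fixed volume and calculate actual doses afterwards.
- Candle and mark air sacs the previous afternoon.
- Fit a depth stop to the drill, use a repeating dispenser and keep wax melted.
- Wipe and drill six to ten eggs together, but dose, seal and lay each on its side before starting the next, and incubate them that way. Even a few minutes upright after dosing may cost embryos, probably because they float just beneath the DMSO.

Expect about 90 minutes with practice. If survival slips, check time upright and membrane damage first, then shrink the batches.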